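What disappears when everything goes into one number? In a biofilm assay, it can be the response of cells on the bottom of the well. Their stain is dissolved along with that of the surface ring, and a ring enlarged by plasmid carriage can overwhelm their contribution.

In a mouse decision task, it can be the tendency to try the other side after failing. Bouts of inattention, when the animal keeps picking one side, pull the overall estimate the opposite way. Either summary misrepresents a subset with its own behaviour.

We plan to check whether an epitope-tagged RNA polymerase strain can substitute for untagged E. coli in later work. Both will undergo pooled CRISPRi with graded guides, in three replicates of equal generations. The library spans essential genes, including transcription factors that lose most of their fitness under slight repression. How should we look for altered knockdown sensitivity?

Guide strengths form subsets too. For those transcription factors, stronger guides flatten both strains against the fitness floor and, like the ring, dominate the total. Any added burden from the tag appears only with weak guides. Area between curves could therefore pass an altered strain as normal. The mouse data need a model to uncover their subsets, but ours are already ordered by predicted strength. Test the weak end as well as the area.

1. Fit each gene in each strain without fixing fitness at zero strength. Keep flat, depleted curves.
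2. Calculate tagged minus untagged fitness at zero strength, and averaged across strengths.
3. Report the union of hits, adjusting across both sets of tests.
4. Where even the weakest guides saturate in both strains, use an earlier sample or mark the gene unresolved.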